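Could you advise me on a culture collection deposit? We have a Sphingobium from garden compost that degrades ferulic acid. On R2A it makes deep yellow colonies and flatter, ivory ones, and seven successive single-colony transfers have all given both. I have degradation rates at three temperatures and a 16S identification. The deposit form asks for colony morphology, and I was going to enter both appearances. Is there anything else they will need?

They will need evidence that this is one organism. Cells of two bacteria can stick together and seed the same colony at every transfer, so seven transfers do not supply it.

First compare BOX-PCR profiles from at least three independent cultures. Large differences would suggest a mixture.

The essential job is breaking up the clumps. Put one colony into buffer with sodium deoxycholate and give it five minutes on the vortexer's highest setting. Evidence for this comes only from a little work on nodule bacteria, so try several low concentrations beside buffer alone. Choose one that leaves both types alive, or you could mistake killing for separation.

Spread dilutions, wait a week or longer, and pick several yellow and several ivory colonies. Check that each line holds its appearance and profile on subculture, then identify it using 16S and housekeeping genes.

If they breed true and differ genetically, deposit them separately and remeasure degradation for each. If they match genetically and dispersed cells still give both forms, dimorphism is a reasonable interpretation.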